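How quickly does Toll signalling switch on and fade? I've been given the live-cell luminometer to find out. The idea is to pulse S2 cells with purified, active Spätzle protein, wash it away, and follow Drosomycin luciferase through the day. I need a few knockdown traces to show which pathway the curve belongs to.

The obvious move is to silence Relish and expect an unchanged curve. Yet with Spätzle expressed from a plasmid, Relish knockdown lowers this reporter in at least one S2 stock, while Imd knockdown doesn't. A smaller peak could therefore fool me into blaming Imd signalling.

Labs haven't all seen the same thing, and a protein pulse may behave differently, so I'll compare Relish and GFP traces myself after confirming that my knockdowns work. My timing runs will use Imd dsRNA as the negative control and MyD88 dsRNA as the blocker.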